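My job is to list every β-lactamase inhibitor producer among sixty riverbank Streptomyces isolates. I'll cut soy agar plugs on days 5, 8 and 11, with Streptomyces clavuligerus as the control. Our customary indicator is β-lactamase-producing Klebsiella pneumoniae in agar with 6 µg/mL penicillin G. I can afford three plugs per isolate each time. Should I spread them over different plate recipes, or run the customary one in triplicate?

The obvious worry is missing a brief production period, but three sampling days cover that reasonably well. What bothers me more is that a condition established for a powerful producer would decide whether unknown ones produce at all. Below a test's threshold, a little and nothing read alike, however often I repeat the measurement.

People mapping a bacterial regulator's DNA binding meet this when one strain seems to lack sites that appear once more regulator is induced. Probably less of its protein is in the tightly binding form, and a difference of degree looks absolute.

My equivalent of that strain is an isolate that inhibits only some of the β-lactamase. At low penicillin, the remainder probably keeps the lawn alive. Triplicates could agree perfectly and still leave my list too short.

So I'll vary the recipe. The usual 6 µg/mL can miss activity that shows at 60, and big S. clavuligerus zones cannot warn me. One plug each goes onto 0, 6 and 60 µg/mL before I call anything negative. The evidence for 60 is thin, so I'll check for a confluent lawn and no zones around sterile plugs, dropping to the highest dose allowing even growth if necessary. Zones without penicillin mean an antibiotic, and zones only at the top dose go on my list as candidate weak inhibitors.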